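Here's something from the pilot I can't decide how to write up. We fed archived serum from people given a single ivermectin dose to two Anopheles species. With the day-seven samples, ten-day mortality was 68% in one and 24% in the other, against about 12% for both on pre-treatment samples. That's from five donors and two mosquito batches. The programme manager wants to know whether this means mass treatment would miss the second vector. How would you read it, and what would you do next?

Not necessarily. I'd write: "Day-seven serum killed fewer of the second species (control-corrected mortality about 14% versus 64%). Treatment may affect it less or more briefly, but serum feeds with five donors and two batches cannot establish field impact."

Lower susceptibility is my best bet, and because ivermectin levels are low by day seven, earlier samples might kill both. But meals without red cells can understate killing in one species and overstate it in another, even with matching controls. Feeding on serum may also be poorer, so check that only fully engorged females counted, and that the gap holds across donors and batches.

Next, run side-by-side LC50s in spiked fresh blood, serum and serum plus red cells over three batches, checking each species for meal bias. Test day-one to day-three sera, if available, with fresh, compatible red cells at 45% hematocrit (multiply serum concentrations by 0.55). Comparing the blood LC50s with human drug levels gives approximate killing windows, though metabolites may extend them. Check host preference too, since a cattle-feeding vector could escape regardless.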